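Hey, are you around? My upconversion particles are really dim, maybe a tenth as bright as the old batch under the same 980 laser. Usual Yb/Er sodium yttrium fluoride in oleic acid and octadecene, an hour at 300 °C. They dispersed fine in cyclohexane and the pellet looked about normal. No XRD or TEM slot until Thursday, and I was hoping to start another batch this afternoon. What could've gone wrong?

My bet is that you made the cubic phase, or a mixture, instead of hexagonal. Cubic is roughly ten times dimmer and disperses just as well. In order, I'd consider these causes:

1. The flask ran cool. Conversion is sensitive around 300 °C, so check the probe and its immersion, then use 305 to 310 °C for 60 to 90 minutes.
2. The sodium or fluoride was off. For the usual chloride route, use 2.5 mmol NaOH and 4 mmol dry NH4F per mmol of rare earth. Add them promptly after mixing, and stir at 50 °C for 30 minutes.
3. Water or methanol remained, which can upset growth and quench emission. Degas at 100 to 110 °C until bubbling stops.
4. The particles are hexagonal but smaller, so surface quenching is stronger. An undoped shell usually recovers much of the brightness.

Before starting, compare both batches side by side at matched concentration, since upconversion is very sensitive to laser focus. Redder emission hints at cubic, though it isn't proof, and recheck your Yb and Er weights too.

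Then go ahead this afternoon with the first three fixes. Check cooled aliquots under the laser every 15 minutes, and keep heating until the brightness jumps and levels off. Save the dim batch for Thursday's XRD.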